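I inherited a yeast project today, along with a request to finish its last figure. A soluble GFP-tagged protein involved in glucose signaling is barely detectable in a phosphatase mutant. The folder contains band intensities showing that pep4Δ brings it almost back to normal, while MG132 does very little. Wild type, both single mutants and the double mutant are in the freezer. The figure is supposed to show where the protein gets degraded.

I am tempted to write "vacuole," but nothing in this folder puts the protein there. Without Pep4, amino acid recycling and TORC1 signaling might change enough that the protein never gets marked for destruction. That explanation is speculative, yet it could produce these same intensities.

So I need the microscope first. I will stain all four strains with CMAC and measure GFP inside and outside the vacuole, keeping single-cell values from separate cultures in case only some cells recover. A direct substrate should pile up inside in the double mutant.

Next I need evidence of arrival while the proteases work. The phosphatase mutant should have a green lumen and a band near 27 kDa. Free GFP divided by the sum of free and full-length signal should exceed the wild-type value and drop without Pep4.

I will also run extracts with and without phosphatase. If the rescued protein is less phosphorylated, I should suspect that the trigger has changed. The MG132 result needs a known proteasome substrate as a control, too.

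For now, my legend will read, "Loss requires Pep4, consistent with vacuolar degradation or an indirect effect on stability."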